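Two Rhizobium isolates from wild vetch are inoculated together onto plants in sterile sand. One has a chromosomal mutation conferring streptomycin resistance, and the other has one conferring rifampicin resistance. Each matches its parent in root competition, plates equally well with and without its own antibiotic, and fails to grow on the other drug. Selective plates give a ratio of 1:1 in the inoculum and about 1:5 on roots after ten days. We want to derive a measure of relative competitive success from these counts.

Start with how the populations change. Let A₀ and B₀ be the initial numbers of the streptomycin-resistant and rifampicin-resistant strains. Growth, death and attachment multiply them by net factors a and b, giving A = aA₀ and B = bB₀ at harvest. The quantity we want is therefore:

a/b = (A/B)/(A₀/B₀)

Next consider what the plates detect. A cell is counted only if it still has its marker. If the fractions retaining the markers are r and s, the harvest counts, adjusted for dilution and volume, are rA and sB. With a fully marked inoculum, it follows that:

Observed index = (a/b) × (r/s)

The second factor matters when resistance is on a plasmid. Some wild rhizobia lose plasmids without selection, even those stabilised by RK2 par genes. Half retention in one strain would then halve its apparent success, and retention would have to be measured on plants.

Here both resistances are chromosomal mutations, which daughter cells inherit with the rest of the genome. Thus r and s are effectively 1, and the second factor drops out. The comparisons with the parents and the plating checks already cover marker cost and recovery. The ordinary calculation is valid without further controls.

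1. Convert each selective count to cells per sample, using its dilution and plated volume.
2. For each plant, divide the streptomycin count by the rifampicin count.
3. Divide by the same ratio in the inoculum. Here, (1/5)/(1/1) = 0.2.
4. Average the log indices across plants, calculate a confidence interval, and transform back.

An interval wholly below 1 supports the straightforward reading. The streptomycin-resistant isolate has a real disadvantage, roughly fivefold, in colonising vetch roots under these conditions.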